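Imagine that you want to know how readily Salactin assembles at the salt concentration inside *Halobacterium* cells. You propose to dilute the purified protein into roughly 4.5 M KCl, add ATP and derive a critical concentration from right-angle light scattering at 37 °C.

**1. Would a flat curve show that Salactin cannot assemble at this salt level?**

It would not. In 2.9 M KCl, Salactin pellets with ATP and nevertheless can produce no scattering signal. At that salt level, including PEG gives a threshold close to the one found by pelleting without PEG.

**2. Which scattering conditions should you try first?**

Begin with 17.6% PEG 8000 and 3 mM MgATP across a broad protein series. Allow three hours at 37 °C, measure at 90° and 315 nm, and find where the blank-corrected signal starts rising. Match PEG and final KCl in ADP and protein-free controls. This much KCl is near saturation, so watch for precipitation, and suspect crystals or aggregates if the controls rise.

**3. Which value should you rely on?**

Agreement between the methods is established at 2.9 M KCl and may not carry over to 4.5 M. Incubate a PEG-free series at your salt level with 2.5 mM MgATP for three hours, then spin at 436,000 × g for 30 minutes, all at 37 °C. Report both apparent values, and use pelleting as the reference.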